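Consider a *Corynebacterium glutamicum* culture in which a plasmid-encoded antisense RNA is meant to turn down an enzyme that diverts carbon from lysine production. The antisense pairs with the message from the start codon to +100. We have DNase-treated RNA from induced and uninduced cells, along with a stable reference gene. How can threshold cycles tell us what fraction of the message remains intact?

Begin with the possible templates. Let U be uncut message, D be downstream fragments surviving cleavage within the duplex, and A be antisense plus residual plasmid, all normalised to the reference.

Primers lying wholly within the first 100 bases detect at least U + A, so induction adds signal that hides the loss. Primers lying wholly downstream detect U + D. If each cut turns one U into one stable D, this sum stays constant even as U approaches zero.

To isolate U, we need one primer site missing from D and another missing from A. A forward primer at +10 to +30 excludes fragments cut beyond it, and a reverse primer at +160 to +200 excludes A. This straddling pair is therefore the primary assay.

With doubling each cycle, U is proportional to 2^(−ΔCt), where ΔCt is target Ct minus reference Ct. Hence:

Fraction remaining = 2^[−(ΔCt induced − ΔCt uninduced)].

Cleavage is an inferred explanation, and findings differ among laboratories. Check your organism with an additional downstream pair. Where the whole message decays, D vanishes and the estimates agree.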